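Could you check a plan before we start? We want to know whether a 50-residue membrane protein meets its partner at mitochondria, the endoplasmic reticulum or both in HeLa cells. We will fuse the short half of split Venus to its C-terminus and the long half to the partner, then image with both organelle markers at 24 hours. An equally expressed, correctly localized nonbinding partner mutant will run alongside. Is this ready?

Most people would ask about the halves assembling by themselves, but your nonbinding mutant measures that background. I am more concerned that you have only one arrangement of a label that outweighs its carrier. Extra material beside a working region can disable it while everything else appears healthy. The human channel TRPM2, for instance, reaches the cell surface normally with three HA tags on its tail, yet responds poorly, probably because they disturb the neighbouring gating domain.

In a protein of fifty residues, any targeting information is necessarily near the tag. If the fragment covered a mitochondrial signal, you could get convincing reticulum images and wrongly declare that the pair never meets at mitochondria.

In plant leaves, reciprocal pairings involving a tiny membrane protein can both give signal but at different sets of organelles. The evidence is narrow, and I can't say that HeLa cells will do likewise, so test it first. Exchange the halves and image both pairings against each marker, without favouring the short half for its size. Then tag the small protein's N-terminus, and titrate plasmid down to the lowest usable signal. Score each configuration separately over three experiments. If they differ, report them all, and mutate the suspected targeting signal while tagging the opposite end. If masking is responsible, that should remove the same compartment.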